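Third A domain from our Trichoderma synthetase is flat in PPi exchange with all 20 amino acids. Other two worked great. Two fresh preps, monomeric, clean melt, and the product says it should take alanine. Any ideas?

The domain may be fine. Exchange requires the reverse reaction, so a domain whose adenylation is effectively irreversible can look dead. How often this happens is unclear, but with protein this good I'd first rescreen the whole panel by hydroxylamine trapping, which needs only the forward reaction.

Incubate 300 µL of 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM magnesium chloride, 150 mM hydroxylamine and 75 mM Tris, all at pH 8, for 16 hours at 30 °C. Add an equal volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, spin and read at 540 nm. Subtract each substrate's no-enzyme blank, and include a tube without amino acid and a working domain as controls.

The real substrate may also be missing from your panel. Check whether the alanine in the product is D or L, using Marfey's analysis if necessary. Some fungal synthetases activate D-alanine supplied by a separate racemase, so a D residue with no epimerisation domain in that module would be a strong hint. Add D-alanine, beta-alanine and 2-aminoisobutyrate, which is common in Trichoderma peptaibols, to both assays. For exchange, try these and L-alanine at 1 and 10 mM with five to ten times more enzyme, reading at 30 minutes and two hours.

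Confirm hits by loading the holo A-T didomain and measuring intact mass (+71 Da for alanine). If you see multiples, cut amino acid and ATP to about two equivalents, since some domains attach several residues.

If both assays fail, I'd suspect the construct boundaries. A domain missing part of its small C-terminal subdomain can be monomeric, melt cleanly and still be dead. Align it with your two active constructs, and check that it extends comfortably past the catalytic lysine in motif A10 and retains the A4 aspartate that binds the substrate's amino group. Look for a misannotated intron or cloning mutation too, and confirm the intact mass. If it's clipped, remake it as the A-T didomain. Some domains also need their upstream neighbour, so I'd clone the C-A-T module alongside.

If the full module is also inactive, revisit the assignment. Fungal synthetases can skip or reuse domains, so another A domain may supply that alanine, particularly if this one has degenerate core motifs.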